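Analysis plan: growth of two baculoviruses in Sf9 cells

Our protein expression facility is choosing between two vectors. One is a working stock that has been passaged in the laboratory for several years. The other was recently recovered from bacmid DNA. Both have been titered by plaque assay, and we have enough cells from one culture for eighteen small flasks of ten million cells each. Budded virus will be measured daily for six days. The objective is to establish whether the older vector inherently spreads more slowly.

Each titer in such a curve reflects successive rounds of infection, started by everything in the inoculum. Passaged baculovirus can accumulate defective particles that make no plaques but compete with intact virus in shared cells. Matching plaque-forming units (PFU) therefore leaves the defective load unmatched, and even a multiplicity of infection (MOI) of 0.01 can make a sound vector look slow. Dilution makes initial coinfection rarer, so we will use dose to separate vector from stock.

**Design.** Both vectors will be tested at MOIs of 0.001, 0.01 and 0.1, with three flasks per condition. The comparison at 0.001 is designated as primary. Inocula will equal MOI × counted cells, nominally 10,000, 100,000 and 1,000,000 PFU.

**Acceptance.** Every flask at the lowest dose must become infected. Otherwise, that dose will be repeated at about 0.003 for both vectors.

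**Model.** Log titers will be fitted against vector, dose, day and their interactions, with a random effect for flask. We will examine the vector-by-dose interaction and overlay each vector's three curves. A larger inoculum should peak earlier, so a lower peak will be flagged.

**Decision rules.**

- A deficit confined to higher doses, with flattened curves, will be reported as a probable stock artifact.
- A gap at all doses before the plateau will support a vector difference.
- A gap at 0.001 alone will be reported as a possible difference in spread that larger inocula conceal.

**Follow-up.** Suspected interference will prompt measurement of genomes per PFU and a repeat at 0.001 and 0.1 with an independent, plaque-purified stock. If the deficit vanishes, the original preparation was its likely source.

**Limitations.** These doses rest on limited evidence from influenza, where defective particles were inferred. Our own series must show whether 0.001 is low enough in insect cells.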